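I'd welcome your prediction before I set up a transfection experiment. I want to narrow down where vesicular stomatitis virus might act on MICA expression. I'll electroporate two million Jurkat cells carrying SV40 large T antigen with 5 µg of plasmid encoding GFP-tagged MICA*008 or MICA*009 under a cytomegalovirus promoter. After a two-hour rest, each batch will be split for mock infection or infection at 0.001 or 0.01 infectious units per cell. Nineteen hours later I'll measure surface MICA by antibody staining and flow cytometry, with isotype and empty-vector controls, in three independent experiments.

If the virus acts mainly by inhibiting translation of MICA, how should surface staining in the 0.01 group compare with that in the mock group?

Your readout depends on how much MICA is made before the virus takes hold. Little will have reached the surface two hours after electroporation. A dose of 0.01 initially infects only about 1% of cells, but VSV spreads quickly in Jurkat cells and should reach most by roughly 8 to 12 hours. That head start will leave some surface MICA. To erase the difference, though, expression would have to be nearly finished by then, whereas mock cells should keep producing it throughout.

Could strong expression from the plasmid hide the block? The promoter supplies more RNA, but that RNA still needs the translation machinery being inhibited. Masking would require a large, stable pool of protein or saturated surface delivery early on, and neither is likely so soon after transfection.

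I therefore expect clearly lower surface staining in live cells at 0.01 than in mock for both alleles, although probably still above the empty-vector control. Total MICA-GFP fluorescence should fall too, so examine all live cells, since a GFP-positive gate could discard the most affected ones. Lower surface staining alone would also fit a trafficking block, which would become the better explanation if GFP were preserved.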